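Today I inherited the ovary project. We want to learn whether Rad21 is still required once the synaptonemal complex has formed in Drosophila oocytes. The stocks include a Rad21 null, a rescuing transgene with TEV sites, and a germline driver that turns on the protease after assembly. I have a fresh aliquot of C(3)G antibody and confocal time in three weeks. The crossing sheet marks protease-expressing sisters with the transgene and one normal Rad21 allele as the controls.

I need to relabel those sisters as a partial-loss group. They will incorporate cleavable Rad21 and have it cut in place, which never happens in a healthy null/+ fly. Measuring against them could cost me about half the effect.

My main group will have cleavable Rad21 as its only source. I will keep the protease transgene heterozygous in the parent, so each target genotype has sisters without protease. Those are my negative controls. Protease in otherwise wild-type flies will test toxicity, and uninduced null/+ flies will test dosage. All these controls should agree.

After confirming normal assembly, I will stage chambers by size in equatorial sections and note when C(3)G turns nucleoplasmic with only dots on chromatin, since centromeric patches linger. Shifts may be under one stage, so I want about 30 ovarioles per genotype and Mann-Whitney tests against the matched sisters. Then I will repeat with a second cleavage position and deGradFP.

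Not every lab sees the same behavior in heterozygotes, so I must measure it in these stocks.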